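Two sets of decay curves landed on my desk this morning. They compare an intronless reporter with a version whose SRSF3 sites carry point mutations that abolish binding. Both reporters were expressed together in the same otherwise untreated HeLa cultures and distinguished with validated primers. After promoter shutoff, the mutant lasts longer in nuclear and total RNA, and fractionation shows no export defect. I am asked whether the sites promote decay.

Had SRSF3 been knocked down, I would blot for RBM7, ZCCHC8 and MTR4, because HeLa cells lose this exosome adaptor, NEXT, along with SRSF3, and RNA can then be stabilized indirectly. Here nothing was depleted. Both reporters share the same cells and the same decay machinery, so adaptor loss cannot explain their difference, and those blots are unnecessary.

I will fit the curves and compare half-lives across replicate cultures as usual. If the difference holds, I will report that the sites promote decay, consistent with SRSF3 acting on the RNA it binds.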